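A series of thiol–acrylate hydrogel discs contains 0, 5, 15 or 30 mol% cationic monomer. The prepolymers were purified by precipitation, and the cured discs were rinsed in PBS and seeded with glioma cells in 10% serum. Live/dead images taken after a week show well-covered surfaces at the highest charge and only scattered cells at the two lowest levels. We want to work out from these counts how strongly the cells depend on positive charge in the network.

The usual approach divides cationic by neutral cell density and credits the ratio to charge. Its flaw is the assumption that purified prepolymers give clean gels. Curing can leave unbound polymer and solvent that a rinse does not remove.

As a simple model, write the density at charge q as D(q) = A(q) × S(q). Here A is what the clean network supports, and S is the fraction achieved despite residues. The measured ratio is then:

R = [A(cationic)/A(neutral)] × [S(cationic)/S(neutral)].

If strong charge compensates for residues, S stays near one on highly cationic gels but is small on neutral ones. R can therefore reach about ten even when the clean networks are equally good. Isolating the first factor means bringing S toward one everywhere, which leads to this procedure.

1. Divide every formulation into rinsed, ethanol-only and dialyzed groups, timing the casting for a common seeding day.
2. Dialyze the last group for several days against excess water, changed daily. Extend this until neutral counts plateau.
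3. Give the dialyzed and ethanol-only discs one hour in 70% ethanol, which disinfects but may also extract residues.
4. Wash everything three times in sterile PBS and equilibrate in medium for one hour at 37°C.
5. Seed alongside tissue culture plastic. Count after a few hours, then measure live density, spread area and circularity (4π × area/perimeter²) on days 3 and 7.
6. Compute R for each treatment and test the charge-by-purification interaction by two-way ANOVA on biological replicates.
7. Recheck stiffness and swelling in PBS, since ester hydrolysis could change A itself.

If R approaches one because neutral gels improve, the cells do not need a cationic network. The evidence for this behavior is narrow and no residue has been identified, so let your own comparison decide.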